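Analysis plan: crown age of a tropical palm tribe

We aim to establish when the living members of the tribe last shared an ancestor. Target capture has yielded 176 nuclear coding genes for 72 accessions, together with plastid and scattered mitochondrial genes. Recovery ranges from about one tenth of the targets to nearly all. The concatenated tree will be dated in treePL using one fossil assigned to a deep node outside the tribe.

The natural first choice would be to date bootstraps of a single matrix. However, these replicates inherit one set of processing decisions, which can alter relative branch lengths, and hence ages, by more than the bootstrap interval suggests, even under a constant backbone.

We will therefore cross two alignments, nucleotide and codon-aware, with three minimum gene recoveries per accession: 15%, 50% and 80%. Accessions defining the crown and calibrated nodes will always remain. Each of the six matrices will receive its own branch lengths, smoothing cross-validation and bootstrap dating under an identical calibration. Organellar genomes will be dated separately, with mitochondrial ages treated as tentative.

Non-overlapping intervals will prompt a review of crown-to-calibration depth ratios, outgroup alignments and long tips, followed by single-step changes repeated on shared accessions. Alternative fossil ages and clock models will be applied to the preferred and most extreme versions.

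We will tabulate every age and interval, select our preferred estimate by data quality, and make the sensitivity range our primary result. Existing evidence is too limited to predict which way ages will move.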